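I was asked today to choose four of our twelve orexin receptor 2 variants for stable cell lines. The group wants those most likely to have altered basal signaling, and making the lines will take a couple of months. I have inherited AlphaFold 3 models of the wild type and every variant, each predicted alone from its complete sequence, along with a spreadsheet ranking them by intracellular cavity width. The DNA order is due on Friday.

My shortlist depends on those widths, so what produced them? The predictor can push a disordered C-terminal tail into the G protein cavity. If that happened unevenly, the spreadsheet may largely rank tail insertion. Measuring only confident residues would not rescue it, because the helices were positioned with the tail present.

I need fresh predictions before I order anything. I'll stop all thirteen sequences at one position just past helix 8, check that the helix holds, and try a nearby stop as a control. Each gets 20 seeds with five models per seed.

I don't know whether this receptor is affected, so meanwhile I'll count insertions in the inherited files. Then I'll compare old and new distributions of the 3.50 to 6.36 and 5.58 to 8.47 Cα distances against active and inactive structures.

I'll favor variants that differ from wild type under both cuts. Training bias remains, and the predictor may not resolve these substitutions, so the picks are provisional. A quick transient assay of the full-length variants should precede the stable lines.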